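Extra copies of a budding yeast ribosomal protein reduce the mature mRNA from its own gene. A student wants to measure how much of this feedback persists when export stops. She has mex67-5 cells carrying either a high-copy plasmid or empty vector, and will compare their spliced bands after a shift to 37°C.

Retained mRNA approaches a level p/k, for production rate p and decay constant k. Feedback removing a fraction f of production opens a gap of fp/k between lanes. Nuclear exosome attack makes k large, so both bands fade and that gap sinks into noise.

She should therefore reduce k by using mex67-5 rrp6Δ, and harvest after old mRNA clears, while the vector band is still strong. Normalised spliced signals then give f ≈ 1 − S(plasmid)/S(vector). Because outcomes vary among labs, she must check that the deletion restores her control band and that extra copies lower it.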